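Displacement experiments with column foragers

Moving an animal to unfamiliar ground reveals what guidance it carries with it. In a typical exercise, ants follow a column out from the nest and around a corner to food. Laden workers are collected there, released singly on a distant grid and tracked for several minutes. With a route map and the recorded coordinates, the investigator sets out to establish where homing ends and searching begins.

The corner in the outbound route gives the first sharp turn two possible meanings. The ant may be starting to search, or it may be switching to the next leg home, which can happen without pheromone or familiar views. Cutting every record there risks placing search a whole segment too early.

Divide each path at turns exceeding 60° that persist for at least 20 cm, and measure every segment's heading from its own start. For each successive segment, calculate the Rayleigh statistic Z = nr², where n is the number of ants and r is the length of their averaged unit heading vectors. Where headings cluster, compare the mean's 95% confidence interval with the directions of the legs, corner, nest and release point. Agreement with the next leg supports retracing. Scatter is consistent with search, although small samples can conceal a direction.

Base the judgement on bearings, since ants may turn only 40–80% of the way to the corner. The evidence comes from one species, so test each new population.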